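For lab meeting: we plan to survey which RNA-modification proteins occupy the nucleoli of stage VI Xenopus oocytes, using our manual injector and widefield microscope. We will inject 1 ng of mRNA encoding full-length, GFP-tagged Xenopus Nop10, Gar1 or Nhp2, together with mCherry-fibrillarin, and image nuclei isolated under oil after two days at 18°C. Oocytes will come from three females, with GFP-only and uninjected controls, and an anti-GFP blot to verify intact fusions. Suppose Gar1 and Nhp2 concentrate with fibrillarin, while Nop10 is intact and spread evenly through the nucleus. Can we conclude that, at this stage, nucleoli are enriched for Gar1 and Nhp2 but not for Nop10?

I want to know whether an even GFP signal tells me where the oocyte's own Nop10 is. The blot excludes cleaved GFP, the fibrillarin marks the nucleoli, and three females guard against an odd batch. Widefield haze reduces contrast, but these nucleoli are several micrometres across, and I can see enrichment of the other two fusions, so optics alone seem an unlikely explanation.

Next I need the amounts. One nanogram of a roughly 1 kb message is about 3 fmol. If each copy yields a hundred proteins over two days, which is a guess, I get 300 fmol, or several micromolar if much of it enters a 40 nL nucleus. A thousand or so nucleoli, each 5 to 10 µm across, occupy only about 0.1 to 0.5 nL. Even at 10 µM, their binding sites would total just a few femtomoles, so most of my fusion could be surplus.

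Those sites are also already occupied. Nop10 is buried in the stable H/ACA core with dyskerin and Nhp2, and a stage VI oocyte has spent months accumulating these particles. Two days may allow very little replacement, leaving a faint bound signal under a large free pool. Gar1 and Nhp2 need not share that limitation, since Gar1 has glycine- and arginine-rich domains that favour nucleolar partitioning and Nhp2 binds RNA. Moreover, Nop10 is only about 7 kDa, and a 27 kDa tag could easily obstruct its assembly. An intact band says nothing about incorporation.

Finally, Nop10 is what links Nhp2 to dyskerin. Wherever nucleoli contain working H/ACA particles, I expect endogenous Nop10 to be there too.

I therefore cannot draw that conclusion, because the Nop10 result is very likely a false negative. I would report that tagged Gar1 and Nhp2 concentrate in nucleoli, and leave Nop10 unresolved until I have stained the endogenous protein in uninjected nuclei with a validated antibody.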